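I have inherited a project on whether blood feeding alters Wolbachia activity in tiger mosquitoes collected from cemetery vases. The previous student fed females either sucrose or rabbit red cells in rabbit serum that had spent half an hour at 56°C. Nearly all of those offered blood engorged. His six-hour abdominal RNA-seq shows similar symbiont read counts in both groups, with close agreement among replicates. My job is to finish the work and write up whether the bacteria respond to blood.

That half hour at 56°C catches my eye. Complement and other blood components can remain active in the midgut for hours, and heating disables some of them. It can shift hundreds of host genes and erase an early Wolbachia response. Good engorgement and tight replicates cannot tell me what intact serum would have done.

For now, I can write only that there was no detectable change after a meal containing heat-inactivated serum. To say more, I need a matched unheated group.

First I will confirm that the colony still carries Wolbachia. I will split each rabbit's fresh serum, heat half at 56°C for 30 minutes and keep half on ice. Both portions get mixed 1:1 with the same washed red cells. I will check complement by hemolysis assay and record any anticoagulant, since EDTA inhibits it.

Sugar, heated and unheated meals must run in parallel, because adding one group to the old data would confound diet with batch. I will start with four pools of five abdomens per group and let pilot variance settle the final number, sampling at six hours and again the next day.

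The libraries need ribosomal RNA depletion, as poly(A) selection loses bacterial messages. I should budget for only about one read in a thousand being bacterial. Abundance is symbiont reads divided by host-mapped reads, multiplied by one million.

I will estimate three contrasts with confidence intervals. Unheated versus sugar addresses my question, unheated versus heated measures the heating effect, and heated versus sugar describes the processed diet.

Finally, I will verify by RT-qPCR using 2^−ΔCt, where ΔCt is groEL Ct minus the Ct of a stable reference such as RP49. DNA qPCR will separate more bacteria from more transcription.

Evidence for this effect is narrow and complement is an unproven cause, so my own contrasts must establish its size here.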